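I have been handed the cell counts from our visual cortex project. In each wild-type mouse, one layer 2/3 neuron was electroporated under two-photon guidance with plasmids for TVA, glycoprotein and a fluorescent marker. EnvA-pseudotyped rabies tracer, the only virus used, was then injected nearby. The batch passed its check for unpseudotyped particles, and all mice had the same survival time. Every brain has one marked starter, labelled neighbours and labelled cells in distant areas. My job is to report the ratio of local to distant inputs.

Before dividing, I should ask whether those neighbours could have taken up tracer directly. That happens when a Cre-dependent helper virus is injected into the tissue. Many cells receive it, and some leak enough TVA without Cre to admit the tracer while showing no tag. They cluster near the injection and can rival a single starter's local inputs. With that design, I would need no-Cre controls matched for survival time, and I would subtract their mean and then their highest count from the local counts.

Here, though, TVA arrived by electroporation into one neuron. No helper virus was injected, so the surrounding cells have no TVA construct to leak from. Entry by unpseudotyped particles is a separate matter, and the batch check addresses it. The ordinary calculation is appropriate, and I will go ahead with it.

1. I will identify the starter in each brain by its marker and tracer fluorescence, and leave it out of the input counts.
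2. I will apply the same anatomical boundary to every brain, counting tracer-positive, marker-negative cells inside it as local (L) and those outside it as distant (D).
3. I will calculate mean L/mean D, with nothing subtracted.
4. I will resample whole mice with replacement, keeping each animal's L and D together, and recalculate the ratio each time. The middle 95% of those values gives an approximate interval.
5. I will show each brain's counts beside the overall ratio, so that readers can see how much the animals differ.

In the write-up, I will call this a ratio of labelled inputs, because tracing captures a small and possibly biased fraction of a neuron's partners. I do not need to request any more animals for this analysis.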